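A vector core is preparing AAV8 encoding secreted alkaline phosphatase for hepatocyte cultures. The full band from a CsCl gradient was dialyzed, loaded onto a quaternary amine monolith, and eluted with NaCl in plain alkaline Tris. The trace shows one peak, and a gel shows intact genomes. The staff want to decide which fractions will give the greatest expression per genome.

Calling this peak uniform would confuse poor resolution with purity. Some full capsids externalize their VP1 N-terminus while gaining little deamidation. Their density is unchanged, so CsCl retains them. Their surface is more negative, but turning that difference into a separate peak takes magnesium. Therefore, repeat the gradient with 10 mM MgCl₂ in both buffers and pool the main peak without the late one. Nothing establishes that 2 mM is enough for AAV8. The late capsids seem to transduce less well, on limited evidence, so check expression from each fraction at matched genome inputs.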